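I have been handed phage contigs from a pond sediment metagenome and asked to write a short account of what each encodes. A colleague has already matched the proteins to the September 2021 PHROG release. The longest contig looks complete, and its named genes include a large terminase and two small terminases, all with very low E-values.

Why two small subunits? Those scores tell me which families the proteins belong to, but the families could be misnamed. I remember phrog_800, whose small terminase label is probably wrong: in Kuttervirus it sits with nucleotide genes, away from the terminase pair, and resembles deoxynucleoside kinase structures.

I'll favor whichever copy adjoins the large subunit, search both against pdb70, and inspect their neighbors. If fold and neighborhood support the same other job, I'll report that as putative, whatever the family score, and note the original name. If they disagree, I'll write "uncertain".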